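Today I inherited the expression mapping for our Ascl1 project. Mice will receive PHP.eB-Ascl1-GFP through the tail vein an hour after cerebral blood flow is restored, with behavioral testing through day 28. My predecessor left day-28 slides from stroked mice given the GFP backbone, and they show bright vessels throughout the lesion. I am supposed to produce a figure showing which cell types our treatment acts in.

Those slides tell me where the backbone expresses. Would adding Ascl1 preserve that? I cannot assume so, because PHP.eB passes through vessel cells that respond to both stroke and cargo. NeuroD1 can turn a heavily vascular pattern into a mostly neuronal one with capsid and promoter unchanged. I have no such evidence for Ascl1, so I need to look.

Above all, I need new stroke mice given Ascl1-GFP itself, at the treatment dose, by tail vein, at one hour. I'll put backbone-injected stroke and healthy mice beside them. Ascl1 might change cell identity, so I'll add independent lineage tracing.

Harvests on days 3, 7 and 28 should catch short-lived expression. My panel will pair GFP with Ascl1, CD31, NeuN, GFAP, Iba1, Olig2 and the receptor Ly6A. I'll score the core, its rim and the opposite hemisphere separately, giving cells per area beside percentages in case lesions shrink.

If the vessels go dark, I'll assay sorted endothelium for Ascl1 RNA and vector genomes. Losing fluorescence would not prove that the treatment does nothing there.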